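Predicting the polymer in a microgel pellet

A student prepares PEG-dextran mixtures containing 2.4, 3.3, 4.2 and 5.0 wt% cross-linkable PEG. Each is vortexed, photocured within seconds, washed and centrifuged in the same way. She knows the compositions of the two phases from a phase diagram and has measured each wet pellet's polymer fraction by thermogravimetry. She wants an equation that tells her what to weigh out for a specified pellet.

Let P be overall PEG concentration and Pt its equilibrium value in the PEG-rich phase. Equilibrated droplets would contain Pt, which makes it the obvious predictor.

Suppose, however, that vortexing moves their composition a fraction h toward the overall mixture. Immediate curing then captures c = (1 − h)Pt + hP. When h is large, Pt has little influence. This is a sketch, since homogenization has only been inferred.

Swelling and water between particles then dilute c. Approximating these effects as linear over a narrow range gives pellet fraction y ≈ a + bP. Nothing forces a to be zero. She should fit both coefficients and interpolate with P = (target − a)/b. Two batches with equal P but different Pt provide a check, as their pellets should match. Long waits raise y, so the line requires a short, fixed delay.

Stiffness needs another variable. With Pb denoting PEG in the dextran-rich phase, mass balance gives a dextran-rich to PEG-rich mass ratio of (Pt − P)/(P − Pb). Multiplying by the density ratio, about 1.0/1.1, gives the volume ratio. Stiffness tends to fall as this rises.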